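A challenge that is repeated or sustained often leaves a smaller mark than a new one. Mice with poor coordination can stay on a rotating rod as long as normal mice if they have had earlier sessions, possibly because practice lets them compensate. An unfamiliar task can still expose the defect.

Likewise, in zebrafish larvae kept in the kinase inhibitor flavopiridol, phosphorylation of the kinase's target falls and then recovers, despite fresh drug daily. Feedback is possibly responsible. In both cases, a normal reading coexists with a disturbance that never went away.

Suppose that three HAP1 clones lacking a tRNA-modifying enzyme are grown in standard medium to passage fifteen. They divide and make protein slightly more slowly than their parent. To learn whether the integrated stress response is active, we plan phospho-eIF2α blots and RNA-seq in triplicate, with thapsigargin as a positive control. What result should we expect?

These cells, too, are examined long after their difficulty began, when the response may have waned. Fifteen passages correspond to the practice sessions or the days in drug, and the markers to the recovered performance. Unchanged phospho-eIF2α, CHOP and ATF4 targets would be unsurprising, and could lead us to dismiss an active pathway. Such misses occur in K562 knockouts, although in HAP1 they are only a suspicion.

Thapsigargin cannot establish sensitivity to weak activation, and an established clone offers no early sample. Check ATF4 translation instead. Put a red fluorescent protein behind ATF4's two upstream open reading frames, with GFP under a separate copy of the same promoter, and measure red/GFP by flow cytometry on four days. Titrate the pathway blocker ISRIB, starting from 500 nM for 24 hours. An active response should raise the ratio across clones, and both ISRIB and restoring the enzyme should lower it toward parental levels.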